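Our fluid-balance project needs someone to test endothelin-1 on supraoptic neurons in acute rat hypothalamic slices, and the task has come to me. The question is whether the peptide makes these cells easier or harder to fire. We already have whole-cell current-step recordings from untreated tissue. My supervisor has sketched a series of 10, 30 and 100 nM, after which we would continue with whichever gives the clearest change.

Picking the biggest change could mean picking the worst artifact. Cutting a slice leaves its vessels able to contract, and this peptide is a powerful constrictor. In mouse amygdala, 1 nM is enough to narrow vessels, unsettle recordings and eliminate spiking, whereas about 200 pM allows long recordings with firing only partly reduced. My tissue has vessels too, so their response has to set my ceiling.

Those numbers have little evidence behind them and may not transfer to rat hypothalamus. I will treat 200 pM as a starting estimate, without assuming anything between that and 1 nM is safe.

First, I'll prepare 100 nM peptide through serial dilutions. Aliquots of 25, 50 and 100 µL in 50 mL reservoirs will give me 50, 100 and 200 pM.

Next, I'll find a large vessel beside the recording site and photograph it before and throughout exposure, changing slices between doses. If it tightens or the surrounding tissue slides, I'll reduce the concentration, below 50 pM if necessary.

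My working dose will be the highest that leaves the vessel as it was while series resistance remains within 15% of baseline for a full 30 minutes. An unimpressive neuronal response won't change that choice.

Then I'll measure spike frequency and threshold current using half-second steps from 0 to 500 pA, against vehicle recordings matched for time. Cells should remain able to fire, though the direction of change may differ from that in the amygdala.

Finally, I'll test ETA and ETB antagonists at the working dose, with antagonist-only groups, because I cannot assume which receptor matters here.

If anyone gets silent cells with the nanomolar series, I'll suspect movement or injury and repeat at 200 pM or less. A clean vehicle trace would not reassure me, since vehicle causes no constriction. Neither would antagonist protection, which could come entirely from the vessels.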